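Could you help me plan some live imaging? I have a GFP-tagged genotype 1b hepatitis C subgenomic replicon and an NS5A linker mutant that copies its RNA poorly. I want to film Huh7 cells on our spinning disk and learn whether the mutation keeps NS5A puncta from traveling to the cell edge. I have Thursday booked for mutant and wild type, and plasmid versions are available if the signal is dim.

Make room for two more dishes, carrying identically tagged replicons with unrelated mutations that lower replication and NS5A as much as yours does. Confirm that match at filming time. Without them, restricted travel could simply reflect poor replication. Keep the plasmids as an extra, because some NS5A mutants form clusters from plasmids that they don't form in replicons. Localization results vary from lab to lab, and your genotype and motion readout need their own test in replicating cells. Film all four, and credit the mutation only if yours alone changes.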